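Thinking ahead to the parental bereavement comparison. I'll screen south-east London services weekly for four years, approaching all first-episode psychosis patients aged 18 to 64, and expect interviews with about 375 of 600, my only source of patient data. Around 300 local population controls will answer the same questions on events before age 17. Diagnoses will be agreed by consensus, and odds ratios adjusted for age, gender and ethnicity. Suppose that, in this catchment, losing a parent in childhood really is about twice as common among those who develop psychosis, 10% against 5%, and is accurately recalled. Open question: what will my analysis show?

Start with the counts you would expect: about 38 bereaved patients out of 375 and 15 bereaved controls out of 300. That gives a crude odds ratio of about 2.1, with a rough 95% interval of 1.1 to 3.9.

The case-control method grew up around diseases whose patients could usually be found and questioned, and it relies on those interviewed representing the rest in their exposure. Psychosis makes this harder, and your missing 225 may well be more unwell or less engaged. But being clinically atypical only biases this comparison if participation also tracks childhood bereavement. To erase the association, bereaved patients would have to take part at about half the rate of the others, roughly 33% against 66%, with no matching tendency among controls. That is implausibly strong for an event usually many years past. A gap of five or ten percentage points would move the odds ratio by only about 10 to 15%, and your adjustment helps with demographic selection.

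The usual regression also relies on having enough exposed people, and here just 15 controls supply most of the uncertainty. That is adequate for a simple model, provided ethnicity isn't split too finely, but it gives you only about two chances in three of reaching conventional significance. Adjustment will cost a little precision, and could lower the estimate if groups overrepresented among your patients also lose parents more often. That would reflect the adjusted question you are asking, and its size can't be read from the overall percentages.

Your analysis will most likely show about twice the odds of childhood parental loss among patients, with a wide interval whose lower end sits near 1, more often just above it. The participation rate is unlikely to change that reading. An interval narrowly including 1 would still be compatible with the true doubling, and recruiting more controls is the best way to tighten it.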